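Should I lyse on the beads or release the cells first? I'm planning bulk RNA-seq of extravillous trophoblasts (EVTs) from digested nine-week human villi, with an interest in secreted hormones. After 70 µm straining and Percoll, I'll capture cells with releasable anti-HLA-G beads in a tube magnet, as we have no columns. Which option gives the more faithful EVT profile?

Neither guarantees one, because both put whatever you recovered into the library. HLA-G magnetic selection of first-trimester digests can bring along CGB-rich syncytiotrophoblast fragments. This is known from column preparations, and dropping the column isn't an established fix, since the fragments might be caught through weak antibody binding, stick to beads or lodge in the column.

Release the cells from a pilot preparation so that beads don't obscure your view. Add Hoechst to an aliquot and go through about 600 objects. You're looking for bodies around 25–80 µm wide with 5–15 nuclei in a shared cytoplasm, as opposed to clusters of separate cells. If there are none, fragments are under about 0.5%, and either lysis route is reasonable with later spot checks and care over very abundant syncytial transcripts.

If there are some, pipette out the smaller, mononucleated cells under a microscope and run CGB qPCR against the unseparated material. If fragments inflate the signal, choose release and separate by size before lysis. Pick for small inputs. For larger ones, try a roughly 20 µm strainer and count what it removes and how many EVTs you lose.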